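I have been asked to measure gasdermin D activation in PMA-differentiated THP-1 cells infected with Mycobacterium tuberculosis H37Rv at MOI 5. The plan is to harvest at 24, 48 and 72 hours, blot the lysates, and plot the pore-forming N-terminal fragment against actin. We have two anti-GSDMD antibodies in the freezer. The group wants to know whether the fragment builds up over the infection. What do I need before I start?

I need an LPS plus nigericin lane on every gel, and I will count only the band that runs level with its fragment. These infected cells give two bands at 30–32 kDa, and only the upper matches the pore-forming fragment. The ladder can't tell me which is which. Nor can my second antibody, because both bands come from GSDMD and two different antibodies detect both.

So I'll give spare differentiated THP-1 cells 100 ng/mL LPS for 4 hours, then 20 µM nigericin for 30 minutes. That lysate goes on a 12% Bis-Tris gel beside the infected and uninfected samples from each harvest. I'll draw a separate box around each band, subtract background and divide by actin.

What about the lower band? It might be a different cut, or the usual fragment altered in dying cells or lysate, and whether it forms pores is unsettled. Adding it could overstate canonical cleavage, while dropping it could understate it. I'll plot the matching band as the fragment, plot the other as unassigned, and say whether including it changes the time course.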